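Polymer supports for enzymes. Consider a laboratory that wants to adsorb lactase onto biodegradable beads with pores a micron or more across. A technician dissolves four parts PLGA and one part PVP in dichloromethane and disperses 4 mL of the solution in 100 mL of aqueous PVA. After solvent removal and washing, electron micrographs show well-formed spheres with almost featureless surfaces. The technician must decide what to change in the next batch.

The first quantity to set is the volume of oil phase relative to water. Pore size passes through a narrow maximum: pores are submicron near 1% v/v, reach the micron scale around 2–2.5%, and are small or absent from about 3%. The technician's 4% is therefore too high. However, the intuitive correction of staying below dichloromethane saturation, roughly 1–1.5%, goes too far. One untested explanation is that fast hardening traps PVP in tiny domains, while slow hardening allows it to leave.

Begin with 2 mL of solution, at 200 g/L total polymer, per 100 mL of 0.5% w/v PVA. Homogenize for one minute at 10,000–13,000 rpm, evaporate overnight at room temperature, freeze-dry, and leach the PVP. Confirm its removal by FTIR and measure several beads by SEM.

Because fine pores occur on both sides of the maximum, and its position rests on limited evidence, compare 1.5%, 2%, 2.5% and 3% before adding porogen. These values should not be assumed for other solvents, other porogens or double emulsions.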